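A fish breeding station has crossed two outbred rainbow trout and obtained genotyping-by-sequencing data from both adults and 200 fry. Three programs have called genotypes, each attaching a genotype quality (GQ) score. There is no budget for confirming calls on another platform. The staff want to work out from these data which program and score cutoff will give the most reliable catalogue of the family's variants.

A quick ranking at shared segregating markers could declare a tie while one catalogue holds many times more false SNPs. Most sequenced positions are identical throughout a family. Mistaking a read error for a second allele turns such a position into a rare SNP, which that ranking never examines. Strict GQ is no guarantee, because the same model produces both call and score.

Inheritance supplies a better test. First remove unrelated or poorly sequenced fish, repeats and sites fixed for the alternative allele. After GQ filtering, retain all sites called in at least 80% of fish. With n fish called, define Ho = heterozygotes/n and MAF = minor allele copies/(2n). Classify on these, since parental calls can fail.

1. AA×AA produces only AA, so Ho should be 0. Assign sites with Ho <0.2 here, and count every call containing the minor allele as wrong. This class exposes overcalling.

2. AA×Aa produces equal numbers of AA and Aa, giving Ho 0.5 and MAF 0.25. Assign Ho 0.2–0.8 with MAF ≤0.37, roughly midway to the next class. Count minor-allele homozygotes and inconsistent parents.

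3. Aa×Aa produces a 1:2:1 ratio, giving Ho 0.5 and MAF 0.5. Assign Ho 0.2–0.8 with MAF >0.37, and count homozygous parents.

4. AA×aa produces only Aa. Assign Ho >0.8, and count homozygous fry and heterozygous parents. An overcaller looks deceptively good here.

Only classes 2 and 3 segregate, so their calls define yield. Because GQ scales differ, repeat over cutoffs. Plot class 1 errors and segregating-class errors separately against yield, and class 4 errors against its own calls. Choose by errors at matched yield.

Confirm that Ho clusters near 0, 0.5 and 1, and segregating MAF near 0.25 and 0.5. For mapping, retain Ho around 0.4–0.6 with consistent parents, and check that linkage groups match chromosomes.

Heterozygous fry are legitimate at segregating sites, so false ones escape detection there. These classes also do not hold for inbred lines. Evidence on particular programs is limited, so rely on your own curves.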